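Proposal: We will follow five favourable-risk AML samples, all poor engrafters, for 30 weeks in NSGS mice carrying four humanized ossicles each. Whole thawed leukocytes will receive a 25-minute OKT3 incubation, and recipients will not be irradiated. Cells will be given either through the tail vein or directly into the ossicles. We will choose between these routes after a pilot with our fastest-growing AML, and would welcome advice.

Review: The proposal treats delivery as independent of the removal of unwanted cells, yet that removal may take place inside the animal. Cells that have only been flagged for destruction are probably cleared well from blood and less well from a niche. This mechanism is unproven. A vigorous graft also appears to suppress the leftovers, hiding the weakness.

The pilot could therefore pass both routes. With the five slow samples, patient T cells placed in ossicles could then expand, and graft-versus-host disease would remove mice before their leukemia became measurable. Those samples would be wrongly listed as unable to grow.

I recommend the tail vein. Brief OKT3 can fail after local injection of such material while remaining adequate intravenously, and intravenous AML populates ossicles about as well without irradiation. Allow the ossicles 4–8 weeks to develop, use 1 µg OKT3 per million cells, and inject 0.4–1.0 million unwashed cells. Because laboratories disagree about this effect, run the pilot with one of the poor engrafters and measure human CD3 monthly, counting 1% as expansion. Should local injection become essential, physically deplete T cells or purify the blasts first.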